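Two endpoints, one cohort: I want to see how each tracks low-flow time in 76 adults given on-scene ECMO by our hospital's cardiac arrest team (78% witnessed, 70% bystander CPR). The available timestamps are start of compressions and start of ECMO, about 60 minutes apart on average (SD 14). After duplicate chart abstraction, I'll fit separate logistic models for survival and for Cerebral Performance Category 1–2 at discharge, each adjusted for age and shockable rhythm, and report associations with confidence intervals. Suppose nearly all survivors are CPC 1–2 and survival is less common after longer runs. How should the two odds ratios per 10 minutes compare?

Everyone with CPC 1–2 at discharge is a survivor, so the two outcomes differ only in those who survive with poor neurological function. If these patients are few, the models fit almost the same outcome column to identical predictors.

The main risk is that those few patients pull the estimates apart in a small cohort. Assuming roughly 20 to 30 survivors and the stated SD of 14 minutes, reclassifying one patient whose time lies one SD from the survivors' typical value would shift the odds ratio per 10 minutes by roughly 5%. Each 95% confidence interval would extend by a factor of roughly 1.4 either way. A substantial separation would require several impaired survivors concentrated at extreme times, which the premise makes unlikely.

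Selection is another consideration. Teams may accept longer runs only in promising patients, and withdrawal of support after severe brain injury turns potential poor neurological outcomes into deaths. These practices may affect the slope and help explain why the endpoints overlap, but they act on both models alike. Unrecorded no-flow time is likewise shared.

The two odds ratios should therefore be nearly equal, both most likely below 1, with largely overlapping intervals that may include 1. The CPC 1–2 estimate could be slightly lower if the few impaired survivors had long runs, but that gap would carry little meaning. Both should be reported with the number of discordant patients, noting that their agreement reflects essentially one association and provides no independent confirmation of a neurological effect.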